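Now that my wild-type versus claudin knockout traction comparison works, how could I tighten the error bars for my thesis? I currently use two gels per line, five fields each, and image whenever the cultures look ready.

Add independent experiments, since fields on one gel aren't biological replicates. In order of priority, I would:

1. Replace "look ready" with a fixed coverage, time after plating and interval since feeding, adjusting each line's seeding density to suit. Traction changes with junction maturity and can fall steeply as a sheet closes, so never pool nearly confluent and closed fields.
2. Run five or six separate days with both lines side by side at similar passages. Two gels and five fields are enough.
3. Share one gel and coating batch within each experiment, and check each batch's stiffness.
4. Choose fields by a preset pattern away from gel edges, image at 37 °C, and keep analysis settings identical, especially regularisation.
5. Average to one value per line per day, then report the paired knockout to wild-type ratio with its confidence interval.

Check your existing images first, as plotting traction against coverage and cell density may explain much of the scatter. The knockout's effect could differ or even reverse with coverage, so name the state in your thesis, or test both about 80% and closed.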